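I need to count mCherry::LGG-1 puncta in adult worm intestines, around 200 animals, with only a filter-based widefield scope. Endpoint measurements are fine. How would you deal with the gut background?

I'd try brief heat fixation, which removes most green and red gut autofluorescence while reporters anchored in autophagic membranes generally stay bright and in place. Rinse day-one adults without levamisole, add about 1 ml of 95°C water, and cool promptly. Try a few seconds to a minute and use the shortest exposure that clears the granules. Fixed worms keep for months at 4°C with azide.

Start with a pilot of ten reporter animals and ten age-matched animals without the transgene, both fixed and live, including your harshest treatment. Compare counts at identical settings, since soluble mCherry inside autolysosomes may not survive heating. Use a narrow filter set, near 560/40 excitation and 630/60 emission. If the untagged worms show almost no red spots at your working exposure, a single threshold is all you need.

If heat loses real puncta, image live, as red background is usually manageable in young adults. Take a DAPI or GFP image after each red one and flag spots whose ratio between channels matches the untagged granules. Don't discard everything that overlaps, since real signal can sit in or beside granules. Mount 15 to 20 well-fed worms at a time in 5 to 10 mM levamisole on 3% agarose, and finish within about 20 minutes. Avoid azide on live worms, and exclude dying animals, whose guts flare blue.

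Either way, at 60x or 63x, take a short stack at 0.5 micron steps through the same cells each time, such as the anterior two rings. In Fiji, deconvolve or apply a difference-of-Gaussians filter to remove haze, then use Find Maxima with fixed settings and report puncta per area for each animal. Check about twenty against blind hand counts. Two hundred worms fit comfortably into three independent sessions.

If haze still defeats you, dissect out the intestines and fix in 2 to 4% formaldehyde for 10 to 20 minutes, again comparing counts with live animals. A glo-1 background removes the granules and is useful for confirmation, although it alters lysosome-related trafficking.

Bear in mind that mCherry survives in acidic compartments, so you're counting autolysosomes as well as autophagosomes, and more puncta needn't mean more flux. Include an RNAi control such as atg-7 to see how many spots actually depend on autophagy.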